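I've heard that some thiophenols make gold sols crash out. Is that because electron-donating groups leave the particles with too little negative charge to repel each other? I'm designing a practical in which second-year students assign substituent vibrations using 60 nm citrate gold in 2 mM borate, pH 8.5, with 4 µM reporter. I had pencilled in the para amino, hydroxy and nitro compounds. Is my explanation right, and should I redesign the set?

Redesign it. Under your conditions, the amino and hydroxy compounds precipitate the gold quickly and completely. Their polarity does not protect it. Methoxy is a poor substitute, since you should expect to lose around four fifths of the plasmon absorbance after spinning.

Your explanation is the likely one, but it isn't settled. Coating does reduce the negative charge, and it reduces it less as the para group's Hammett constant σp rises. The groups might also bridge particles or form hydrogen bonds, however.

You can choose reporters without resolving that, because the boundary is known to lie near σp = −0.2. Amino (−0.66), hydroxy (−0.37) and methoxy (−0.27) fall below it. Nitro (0.78), cyano (0.66) and trifluoromethyl (0.54) leave freshly coated particles dispersed, as does plain thiophenol. Pick your teaching spectra from that second group. The nitro band at 1336 cm⁻¹ and the nitrile band at 2225 cm⁻¹ make clear assignments.

Have each student add 2 µL of a 2 mM acetonitrile stock to 1 mL of gold, at 2.6 × 10¹⁰ particles/mL in your buffer. They should vortex, rotate for 5 min and centrifuge for 10 min at 5,500 rpm, adjusted for your rotor. They then resuspend in 1 mL of 2 mM borate and measure at once.

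If you change the dose or want to coat the day before, rehearse that version. Process each candidate alongside a nitro tube and an acetonitrile-only tube, adjusting conditions until both controls stay dispersed. Keep a candidate that remains red and matches their absorbance at 539 nm. Otherwise move to a higher σp, or try others individually if it was high already.

For your class, use nitro, cyano and unsubstituted thiophenol, coated during the session.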